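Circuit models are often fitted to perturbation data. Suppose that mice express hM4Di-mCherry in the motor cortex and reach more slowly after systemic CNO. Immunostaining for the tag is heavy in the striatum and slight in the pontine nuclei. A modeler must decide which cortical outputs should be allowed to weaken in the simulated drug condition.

Holding the pontine output fixed could wrongly assign its contribution to the striatum. Antibodies reveal where the fusion accumulates, whereas inhibiting a cell body can weaken even its unstained branches.

Define the eligible outputs using unfused mCherry, with matched delivery and expression time, similar labeled cell bodies, and identical staining and imaging. Allow every output so revealed to weaken, without assuming that it did. The discrepancy has no established correction factor and must be checked in each system. Without that map, fit the model both with and without pontine inhibition.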